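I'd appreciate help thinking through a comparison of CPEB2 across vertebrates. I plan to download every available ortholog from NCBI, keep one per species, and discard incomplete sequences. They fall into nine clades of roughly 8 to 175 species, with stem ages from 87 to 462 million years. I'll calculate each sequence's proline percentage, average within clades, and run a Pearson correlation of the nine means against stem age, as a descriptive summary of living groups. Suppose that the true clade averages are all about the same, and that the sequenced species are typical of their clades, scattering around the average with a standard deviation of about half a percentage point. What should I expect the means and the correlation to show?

Expect nine nearly identical means, mostly within about 0.2 percentage points of the common value, and no systematic relationship with stem age. The correlation will be centered on zero, although your particular value could land some way from it.

The uneven species counts might look like a source of bias, but to shift a mean systematically, the sequenced species would have to be unrepresentative, and yours are typical of their clades. Sample size therefore affects only precision. Treating species as roughly independent, the standard error is about 0.18 percentage points for a clade of 8 and 0.04 for a clade of 175. Small clades will wander more, but are as likely to fall high as low. Even if they happen to be the oldest or youngest groups, they favor neither an upward nor a downward trend.

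Pearson's r ignores the absolute size of the differences, so tiny fluctuations among nine points can readily give values of 0.3 or 0.4 in either direction. You would need a magnitude of about 0.67 to reach the usual two-sided 5% threshold, which chance will only occasionally produce.

Your plan is adequate for a descriptive summary. Plot the means with their standard errors and species counts, and report the slope beside r. You should see an essentially flat line, indicating similar CPEB2 proline content in living clades of all ages.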